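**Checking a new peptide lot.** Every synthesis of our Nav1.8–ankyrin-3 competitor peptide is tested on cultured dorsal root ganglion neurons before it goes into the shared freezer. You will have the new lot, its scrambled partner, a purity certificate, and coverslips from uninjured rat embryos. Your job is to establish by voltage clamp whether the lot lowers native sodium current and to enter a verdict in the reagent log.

A quick test on cells straight from the incubator would label a working lot as dead. Resting neurons show little response to losing this interaction, however many you patch. You must sensitize them.

1. **Plan four groups.** Test peptide and scramble with and without stimulation, putting most cells into the stimulated pair, where the effect appears. Budget 16 × (SD/difference)² cells for each of those two, for about 80% power.
2. **Dose 24 hours ahead.** Use a concentration that stimulated neurons tolerate, since sick cells also lose current.
3. **Stimulate at the last moment.** Apply 250 µM 8-Br-cAMP for 30 minutes at 37°C, then record at once. This is the essential step. It probably brings extra channels to the surface that need ankyrin to stay there.
4. **Stagger the coverslips.** Sensitization may fade, so give each the same short recording period and alternate with that day's controls.
5. **Isolate the current.** Choose cells under 30 µm and use sodium-isolating solutions with 500 nM tetrodotoxin to silence the sensitive channels. Compensate series resistance by 60–80% to limit voltage error.
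6. **Measure conductance.** Hold at −70 mV and step from −60 to +60 mV, in 10 mV increments lasting 100 ms. Divide peak current density by its test voltage minus the sodium reversal potential, which corrects for driving force.
7. **Verify sensitization.** Stimulated scramble must exceed resting scramble, or a negative result says nothing about the lot. A pilot without tetrodotoxin shows the rise more clearly.
8. **Log the verdict.** Pass the lot if the culture-adjusted confidence interval shows a decrease against stimulated scramble. Fail it if a valid run excludes your preset minimum effect, and otherwise repeat. Set that minimum from local experience, because outside evidence is thin. Demanding the full expected effect would reject about half of good lots.
9. **Inspect the resting pair.** A decrease there is unexpected and may signal toxicity or direct block.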